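Dear colleague,

Read hastily, a caliper measurement on a mouse's cheek can declare a sizeable tumor where there is almost none. The jaws close on muscle too, and the smaller the tumor, the more of the reading is normal tissue. Measuring again only repeats the mistake.

Exercise physiologists risk something similar when they score rehydration as drink minus urine. Water lost in stool gets counted as water kept, which flatters a rich milk drink that is poorly absorbed. Both numbers are named for one thing while containing another. Now to your question.

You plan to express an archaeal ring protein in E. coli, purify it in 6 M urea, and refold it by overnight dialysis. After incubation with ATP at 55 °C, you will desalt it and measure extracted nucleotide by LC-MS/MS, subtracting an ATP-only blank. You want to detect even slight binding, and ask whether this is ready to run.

You too are crediting a whole reading to one source. Any contributor missing from the blank survives the subtraction and swells the answer. Your muscle, or stool water, would be nucleotide already on the protein, and it could pass for exactly the slight binding you seek.

A bacterial protein can retain traces of ATP and ADP through 6 M urea and extensive dialysis, probably from its expression host. For yours that is only a suspicion, so check before relying on the plan. Extract some freshly purified protein in 80% methanol with labeled internal standards. Also take the same batch through incubation and desalting without ATP, alongside buffer alone. Subtract each sample's blank, divide by its own recovered monomer, and claim binding only if ATP-treated protein exceeds untreated protein by more than replicate uncertainty.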